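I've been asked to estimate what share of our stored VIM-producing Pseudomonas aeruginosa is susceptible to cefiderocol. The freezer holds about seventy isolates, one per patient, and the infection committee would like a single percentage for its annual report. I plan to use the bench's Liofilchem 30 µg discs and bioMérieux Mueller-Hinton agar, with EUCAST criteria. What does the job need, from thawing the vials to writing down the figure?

I'll run routine disc diffusion and base the percentage on that.

The words "VIM" and "cefiderocol" make me pause for a moment. With these discs and this agar, NDM- and VIM-producing Enterobacterales, chiefly Klebsiella pneumoniae, look resistant far more often than they do by commercial broth microdilution. For a Klebsiella collection, I would consider using microdilution from the outset. My isolates are Pseudomonas, though, and in VIM-producing Pseudomonas the two methods rarely disagree. The ordinary procedure suits this job.

1. I'll subculture each isolate on non-selective agar and work from fresh, pure overnight growth.
2. I'll suspend colonies in saline to 0.5 McFarland, swab the Mueller-Hinton plates evenly and apply the discs within 15 minutes. Our usual control, P. aeruginosa ATCC 27853, will go in with each batch.
3. Within another 15 minutes, the plates will go into the incubator, in air at 35 ± 1°C for 18 ± 2 hours.
4. Once the control is in range, I'll measure each zone to the nearest millimetre and interpret it using the Pseudomonas section of the current EUCAST table.
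5. Any borderline zone will be handled under our normal EUCAST rules, and the occasional resistant result will get its routine confirmation by minimum inhibitory concentration.
6. I'll divide the number of susceptible isolates by the number tested and multiply by 100.

The committee should see the numerator and denominator beside the percentage, along with the organism, the collection period, the disc and agar brands and the breakpoint version. That will let whoever repeats the exercise next year do it in the same way.

I have no reason to add a method comparison or to put the whole collection through broth. I'll order enough plates for the isolates and controls, and start subculturing on Monday.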